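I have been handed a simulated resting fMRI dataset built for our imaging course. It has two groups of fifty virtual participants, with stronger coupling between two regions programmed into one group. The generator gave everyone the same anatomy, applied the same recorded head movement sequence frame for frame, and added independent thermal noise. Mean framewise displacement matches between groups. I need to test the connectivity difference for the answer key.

Motion artifacts arise as a head's particular sequence of movements disturbs successive images. Real people can reach the same mean displacement through jitter or rare jerks, so with real groups I would covary several principal components of motion features and test for leftovers. Here, though, everyone received one identical sequence. Its spikiness, spectrum and persistence match along with its mean, leaving me no motion differences to adjust for. I will Fisher-transform each participant's correlation, run the usual two-sample t-test, and report the difference with its confidence interval.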